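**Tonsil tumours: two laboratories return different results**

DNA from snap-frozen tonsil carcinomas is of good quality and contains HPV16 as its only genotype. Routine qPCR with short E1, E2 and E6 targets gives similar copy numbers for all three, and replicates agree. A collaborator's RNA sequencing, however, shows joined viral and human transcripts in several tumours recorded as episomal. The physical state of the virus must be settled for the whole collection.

**Remedy:** Replace the short targets with five amplicons of roughly 1–2 kb that together span E1, E2, E4/E5, L2 and L1, leaving as little uncovered as possible.

**Likely cause:** A target loses signal only if the stretch it amplifies is broken or deleted. Virus that opened between your sites, or in a late gene, can keep all three targets. Repeating the same assays will reproduce the error.

**Procedure:**

1. Use HPV16-specific primers and hydrolysis probes. Match the lengths of the tiles and an E6/E7 reference so that random breakage affects them equally. Work from frozen tissue, because paraffin blocks will not support these products.
2. Amplify each target separately against its own standard curve. Extend for longer and verify efficiency.
3. Divide each tile's copies by E6/E7 copies, and classify on the lowest ratio. One depleted tile is enough, and a mean would obscure it.
4. Score values below 0.1 as integrated, 0.1–0.9 as mixed and above 0.9 as presumed episomal. These limits come from cervical material and are provisional in tonsil. Process intact controls repeatedly alongside the tumours, and reduce the 0.9 limit if they read lower.
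5. Estimate load per cell by doubling E6/E7 copies and dividing by copies of a single-copy human gene. Mark negatives above a few dozen copies per cell as uncertain, since episomes can swamp the loss.
6. Check a subset, including the disputed tumours, by junction sequencing. Breakpoints should agree with the low tiles. If ligation-mediated PCR finds nothing, retry with fresh DNA and a different restriction enzyme.

**If disagreement persists:** Complete genomes integrated in tandem can leave all ratios near one. Conversely, an episome with a deletion can lower a tile without any host junction. Ratios alone cannot resolve either case.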